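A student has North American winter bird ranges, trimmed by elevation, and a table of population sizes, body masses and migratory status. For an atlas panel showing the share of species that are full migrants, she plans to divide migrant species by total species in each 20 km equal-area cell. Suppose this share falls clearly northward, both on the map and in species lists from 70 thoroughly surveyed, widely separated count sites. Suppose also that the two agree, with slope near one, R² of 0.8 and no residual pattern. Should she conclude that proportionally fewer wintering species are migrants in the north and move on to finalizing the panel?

Cells of 20 km are finer than range maps were drawn to support. Such maps outline where a species broadly occurs, and they work best as species lists over cells of a hundred kilometres or more, which usually contain some suitable habitat. At finer grain they put birds in places where they are absent, and trimming by elevation removes only part of that error. If the false presences fell unevenly on migrants and residents along the latitude gradient, they could distort the share.

That is the risk I would want tested, and the 70 count sites test it directly. Their lists record birds actually found, so they don't inherit the filled-in interiors of range polygons. They show the northward decline themselves. A slope near one indicates that the map isn't materially stretching or flattening the differences, and the lack of residual pattern argues against a regional bias creating the trend. An R² of 0.8 leaves some local error, but the claim concerns a continental gradient. Thorough surveys limit the problem of missed species, and wide separation makes it unlikely that one well-sampled district is driving the agreement.

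Both calculations presumably use the same status table, so their agreement doesn't verify the labels. A species-level label can hide populations that stay put, which would matter if she were estimating how many local birds had travelled. She is counting species classed as full migrants, which is what the label describes. Population sizes and body masses are similarly beside the point, since weighting by them would give shares of individuals or biomass. Northern cells have fewer species and therefore jumpier ratios, but that would add scatter without producing a clear decline in both sources. Using winter ranges also puts the migrants where they are in the season she means to describe.

Given those results, she should conclude that a smaller proportion of wintering species are full migrants in the north, and go ahead with finalizing the panel.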